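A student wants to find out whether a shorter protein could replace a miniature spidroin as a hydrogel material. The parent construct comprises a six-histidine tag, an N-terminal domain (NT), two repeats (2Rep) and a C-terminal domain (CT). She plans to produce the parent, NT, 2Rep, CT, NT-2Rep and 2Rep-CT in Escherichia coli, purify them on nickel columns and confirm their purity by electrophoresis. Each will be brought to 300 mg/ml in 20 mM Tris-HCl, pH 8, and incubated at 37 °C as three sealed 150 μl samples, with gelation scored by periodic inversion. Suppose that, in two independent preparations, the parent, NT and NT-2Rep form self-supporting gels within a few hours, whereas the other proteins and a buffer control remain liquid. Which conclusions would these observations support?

Let's sort the constructs by what they contain. The parent, NT and NT-2Rep all have NT and all gel, while 2Rep, CT and 2Rep-CT lack it and stay liquid. Gelation follows NT in both preparations, so we should ask whether anything else could produce that split.

Could the histidine tag be responsible? Tags can alter solubility or link molecules through traces of nickel. But with all six proteins purified on nickel columns, we can take them all to be tagged, and three do not gel. Histidine is also mostly uncharged at pH 8. To overturn our reading, this short tag would have to be essential for NT assembly or selectively block all three other proteins. A modest effect on rate is much more plausible, and the tagged protein is itself the candidate material.

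We might also wonder about comparing equal masses, since 300 mg/ml gives roughly twice as many molecules of NT as of the parent. However, CT and 2Rep are also small and have a similar advantage, yet stay liquid, while the parent gels at the lowest molarity of all. Molecule number cannot explain the pattern.

We can therefore conclude that NT, as produced here, is sufficient to form a self-supporting gel at 300 mg/ml, pH 8 and 37 °C. The repeats and CT are not required, and they do not gel alone or joined together under these conditions within the observation period. That makes NT the likely driver of the parent's gelation, and both NT and NT-2Rep are credible shorter replacements. Inversion does not tell us whether the gels share the same structure, stiffness or durability, so we would next compare their rheology and stability for the intended use.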